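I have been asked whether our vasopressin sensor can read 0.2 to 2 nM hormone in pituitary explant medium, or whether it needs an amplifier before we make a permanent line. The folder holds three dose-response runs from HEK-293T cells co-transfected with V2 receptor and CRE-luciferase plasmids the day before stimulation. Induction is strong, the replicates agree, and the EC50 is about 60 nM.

That looks too insensitive, but all three curves come from transient expression, which can inflate an EC50 more than a hundredfold. The likely reason is that cells receive wildly different plasmid numbers. I could titrate the DNA, but that would move the average and leave the spread. I need the EC50 with the receptor integrated before I design anything.

I'll put the constitutive receptor in a blasticidin-selectable Sleeping Beauty transposon, deliver it with transposase, and select for about ten days, checking that untransfected cells die. The pool will do, and the reporter can still be transfected.

Then I'll apply vehicle and 1 pM to 10 µM vasopressin in triplicate for 24 hours, with co-transfected and receptor-free cells alongside. I'll fit Hill curves with both plateaus and compare log EC50 across independent runs.

Evidence for so large a shift is narrow, so I can't just divide 60 nM by a factor. If 0.2 to 2 nM gives graded signals above the vehicle mean plus three standard deviations, we skip the amplifier. If it's marginal, I'll screen clones first.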